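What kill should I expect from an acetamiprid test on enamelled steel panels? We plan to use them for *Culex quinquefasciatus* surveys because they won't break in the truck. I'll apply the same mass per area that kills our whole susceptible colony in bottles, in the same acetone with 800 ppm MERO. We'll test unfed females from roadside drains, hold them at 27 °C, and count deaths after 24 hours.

Your expectation of a full kill was earned on a different material. A lethal dose describes a whole arrangement of compound, carrier and surface, so replacing one of them can move it without any change in the insects.

There is a particular reason for doubt here. With *Anopheles stephensi*, bottle doses in plain acetone work about as well on glazed tiles, but neonicotinoids and other compounds needing MERO can be 10–200 times less effective. Yours is a neonicotinoid with MERO, going onto a similar flat, glassy finish. Since the cause is unknown, I can't give a percentage for enamel or *Culex*. I suspect a much lower kill, which you could mistake for resistance in the drains.

Before travelling, expose your susceptible colony to panels and bottles side by side, with matching timings. Survival on panels alone would point to the assay.

If that happens, sort out the MERO concentration before the insecticide dose, because the related clothianidin is very sensitive to it on tiles. Try 2000 ppm, checking on MERO-only panels that your species tolerates it. Then search widely, with fivefold dilutions from 500 to about 0.006 mg/m², and confirm that separate coatings reach nearly 100% mortality. Take twice the LC99.9 into the field as a provisional dose, along with colony controls and standard bottles.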